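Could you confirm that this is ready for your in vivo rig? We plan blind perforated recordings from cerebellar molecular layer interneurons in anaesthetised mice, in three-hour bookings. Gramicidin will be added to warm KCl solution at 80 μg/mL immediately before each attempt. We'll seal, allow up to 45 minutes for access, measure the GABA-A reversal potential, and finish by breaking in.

Gramicidin losing activity in solution is the usual concern, but mixing it for each attempt covers that.

I would revise the wait, which looks carried over from a different preparation. If successes show themselves sooner than such a limit assumes, the remainder is spent on failures at the expense of fresh attempts.

Forty-five minutes is ordinary for slices. In living mouse neocortex, your mixture opens usable patches within about 10 minutes, and those still above 100 MΩ series resistance reportedly never become usable. You could therefore be losing 35 minutes of your booking per failure. That rule is empirical and thinly supported, and cerebellar cells may be slower.

Please add a resistance reading every minute from gigaseal, and begin measuring at a plateau below 100 MΩ. In the first booking or two, plot every attempt and let a few slow patches run on. Unless they yield usable recordings, replace the 45 minutes with a change of pipette whenever resistance exceeds 100 MΩ at 10 minutes.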